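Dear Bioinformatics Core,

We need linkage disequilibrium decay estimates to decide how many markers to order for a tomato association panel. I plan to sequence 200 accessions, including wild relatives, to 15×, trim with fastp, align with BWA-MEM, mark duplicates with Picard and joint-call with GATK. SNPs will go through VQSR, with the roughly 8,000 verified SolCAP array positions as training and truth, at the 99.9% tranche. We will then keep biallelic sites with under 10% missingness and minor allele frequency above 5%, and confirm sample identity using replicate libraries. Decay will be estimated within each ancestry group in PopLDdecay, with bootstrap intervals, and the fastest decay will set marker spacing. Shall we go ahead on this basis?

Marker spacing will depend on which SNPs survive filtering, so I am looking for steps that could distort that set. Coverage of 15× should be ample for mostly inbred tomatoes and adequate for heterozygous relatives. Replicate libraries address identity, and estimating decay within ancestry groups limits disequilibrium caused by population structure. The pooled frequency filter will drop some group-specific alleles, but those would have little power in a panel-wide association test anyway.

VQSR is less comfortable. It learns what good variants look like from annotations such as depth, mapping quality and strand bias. Those annotations come from this callset, so I need to ask whether every array position will be well called in these reads. Nothing in the plan ensures that. A SNP can be real and work on an array while short reads map ambiguously around it, particularly in divergent accessions. The model would take such a site as an example of good quality.

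The tranche makes this more serious. Retaining 99.9% of 8,000 truth sites means keeping all but about eight. If even a few dozen look like artifacts, the cutoff must fall far enough to pass most of them, along with similar calls across the genome. Adding clean training sites would not lift that requirement, and a stricter tranche would leave the bad examples in the model.

Common mapping artifacts can survive the later filters, and their weak correlation with nearby SNPs would lower r². Decay would probably look too fast, inflating the marker order however narrow the bootstrap intervals were.

I would therefore clean the resource before proceeding. Hard-filter the SolCAP sites on their annotations in the raw joint calls, starting by dropping those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use the remainder as both training and truth for VQSR on the raw callset, and keep the rest of the plan.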